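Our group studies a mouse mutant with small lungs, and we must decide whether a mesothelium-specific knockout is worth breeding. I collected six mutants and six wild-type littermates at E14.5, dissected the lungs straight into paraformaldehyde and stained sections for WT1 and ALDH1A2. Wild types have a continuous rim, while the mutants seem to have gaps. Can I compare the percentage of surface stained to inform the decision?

Yes. These markers become doubtful when embryonic lungs have spent about a week in air-liquid interface culture, where even controls may lack a faithful outline. Yours went straight into fixative at E14.5, when both label mesothelium, so the usual measurement is appropriate.

1. Code the slides and sample evenly spaced sections from matching lobes, with identical imaging settings.
2. Trace the outer lung surface on the counterstain, leaving out tears, folds and the hilum.
3. Measure the length lined by positive cells, using one threshold per marker. WT1 is nuclear, so do not count the normal spaces between nuclei as gaps.
4. Calculate coverage as 100 times the positive length divided by the total assessable length.
5. Pool sections to give one value per embryo, then compare genotypes, allowing for litter.

A consistent reduction would support a mesothelial phenotype. Inspect the gaps at high power to see whether unstained surface cells remain. Either finding would make the conditional knockout a reasonable way to test whether the gene acts within the mesothelium itself.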